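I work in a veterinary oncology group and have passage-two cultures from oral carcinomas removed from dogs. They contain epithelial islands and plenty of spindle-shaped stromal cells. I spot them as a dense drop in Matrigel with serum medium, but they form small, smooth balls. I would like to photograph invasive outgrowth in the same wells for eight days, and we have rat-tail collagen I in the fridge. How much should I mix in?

Leave it out. Your spindle cells are probably fibroblasts, which can contract a collagen-containing gel and destroy it in about five days. No safe dose is known. Spot the cells into pure Matrigel at 4 mg/mL and encourage invasion through the feed, using equal parts complete Endothelial Cell Growth Medium 2 and filtered medium conditioned by your tumour fibroblasts. This recipe rests on limited human work, so first follow untreated wells from each dog for all eight days, checking that the gel holds and outgrowth appears.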